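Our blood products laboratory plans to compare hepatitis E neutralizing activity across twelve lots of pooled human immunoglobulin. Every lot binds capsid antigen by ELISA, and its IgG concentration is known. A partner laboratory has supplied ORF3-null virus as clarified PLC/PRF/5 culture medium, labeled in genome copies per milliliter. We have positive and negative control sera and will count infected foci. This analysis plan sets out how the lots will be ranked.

Focus counts fall when antibody reaches the capsid and prevents infection, so they reflect capsid exposure as well as antibody potency. Although ORF3 normally drives envelopment, PLC/PRF/5 cells shed the null mutant in roughly wild-type amounts with a membrane still around it. Used as supplied, or merely pelleted, this stock could make potent lots appear inactive. Removing the membrane is therefore the essential step.

1. Combine 900 µL of stock with 100 µL of 10% (w/v) sodium deoxycholate in water, and incubate for 2 hours at 37°C. Carry a water-treated portion alongside.
2. Centrifuge in 50 kDa polyethersulfone ultrafiltration units at about 3,300 × g for 10 minutes and recover the retained virus.
3. Apply identically processed virus-free medium to the readout cells, adding buffer exchanges if it is toxic.
4. Run both preparations on 10–60% iodixanol gradients at 255,000 × g for 4 hours at 4°C and measure viral RNA by fraction. Look for a shift toward higher density, from roughly 1.17 to 1.24 g/mL.
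5. Titrate the processed virus in focus-forming units. The label cannot set the dose, since the mutant needs about five times as many genomes per focus as wild type.
6. Test both control sera against both preparations. Graded neutralization by the positive serum only after detergent indicates shielding, while infection scattered across all its dilutions suggests leftover envelope. These checks matter because the supporting evidence is limited to one strain and a few animal sera.
7. Pilot about 100 focus-forming units of stripped virus with fourfold dilutions of each lot for 1 hour at 37°C, then inoculate, stain and count.
8. Estimate the reciprocal dilution that halves the virus-only count, and rank lots after adjusting for IgG concentration.

The report will describe anti-capsid potency and will make no claim of protection against enveloped virus circulating in recipients.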